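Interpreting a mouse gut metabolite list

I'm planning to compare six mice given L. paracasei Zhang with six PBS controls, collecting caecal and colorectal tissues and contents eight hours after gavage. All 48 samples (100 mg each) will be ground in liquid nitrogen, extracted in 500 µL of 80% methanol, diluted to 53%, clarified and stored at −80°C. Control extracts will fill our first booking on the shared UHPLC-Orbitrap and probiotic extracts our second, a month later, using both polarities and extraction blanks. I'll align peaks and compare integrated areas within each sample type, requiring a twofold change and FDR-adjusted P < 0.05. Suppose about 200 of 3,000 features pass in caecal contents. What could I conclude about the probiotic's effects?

I'll follow a metabolite from the caecum to its peak area. During grinding and extraction, some stays in the pellet, and dilution to 53% methanol may precipitate some lipids. Those losses should be similar between groups within a sample type. In the freezer it may oxidise or hydrolyse, and if the mice are sampled together, the probiotic extracts wait a month longer. At −80°C, I'd expect that to affect only a labile minority appreciably.

Next it must elute, ionise and be assigned to the right peak, and here the groups part company completely. A month of shared use can change the column, source cleanliness, mobile phases and adduct proportions. Could that move 200 of 3,000 features, about 7%, by twofold? It easily could, especially for weak or misaligned peaks. Because each shift affects all six mice in one group, it can give an excellent adjusted P value. Blanks reveal contamination but not response changes, and overall normalisation cannot remove shifts specific to each feature.

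I couldn't attribute any of the 200 to the probiotic, because treatment and booking are completely confounded. Some may be real, but these data wouldn't identify which. I'd keep the extracts frozen and run all 48 in one booking, in randomised order with pooled quality controls. If two bookings are necessary, I'd run both groups of each sample type together, or put three mice from each group in each booking. If the runs have already happened, I'd reinject retained aliquots together before interpreting the list.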